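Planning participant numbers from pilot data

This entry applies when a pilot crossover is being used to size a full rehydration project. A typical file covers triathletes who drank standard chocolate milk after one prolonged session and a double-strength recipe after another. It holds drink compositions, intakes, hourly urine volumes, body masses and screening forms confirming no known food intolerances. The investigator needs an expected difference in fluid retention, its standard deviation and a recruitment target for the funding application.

Intake minus urine includes any water lost in stool. After prolonged exercise, stronger milk drinks can increase that loss through malabsorption, even in screened volunteers, so the pilot's apparent effect may be inflated or point the wrong way.

1. Retrieve stool weights for each drink. If there are none, ask participants about bowel movements, treat retention as a ceiling and repeat the pilot with weighing. Existing evidence is too limited to justify a borrowed correction.
2. Recalculate each balance as water consumed, excluding solids, minus urine, stool water, sweat and respiratory losses. Take stool water as 75–90% of stool mass, because the true share is unknown without drying.
3. Form each athlete's difference between drinks, entering zero stool where none was passed. Keep diarrhoea cases, since dropping them distorts both the mean and the spread.
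4. Run the paired power calculation at both ends of the range, because halving the effect roughly quadruples the recruitment target. If the sign changes, call the direction unresolved and plan around the smallest worthwhile difference.
5. Budget for stool collection in the main project, where the same bias would otherwise return.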